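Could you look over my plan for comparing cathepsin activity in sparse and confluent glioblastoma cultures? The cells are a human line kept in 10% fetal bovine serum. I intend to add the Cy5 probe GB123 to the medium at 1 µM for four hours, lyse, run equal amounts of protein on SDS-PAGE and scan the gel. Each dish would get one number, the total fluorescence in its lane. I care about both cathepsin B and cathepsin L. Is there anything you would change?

I would replace the lane total with separate measurements of the two enzymes. In glioblastoma cells labeled this way, GB123 also gives a strong band near 66 kDa, which appears to be serum albumin. That labeling survives SDS-PAGE and does not need the probe's reactive warhead, so including it would inflate your activity values.

At each density, label a matching dish with GB125, the analog that has a nonreactive amide in place of the warhead. Run it beside the GB123 sample. Expect the 66 kDa band to be strong in both lanes, and leave it unscored. Seeing it in the control is no reason by itself to suspect a tube mix-up.

Then box cathepsin B and cathepsin L individually. They run well below 66 kDa, and you can confirm them with a dish pretreated with a cathepsin inhibitor, which removes their labeling.

The quenched probe GB119 leaves only a weak 66 kDa band, but it labels little or no cathepsin B in cultured cells. Since you need both enzymes, keep GB123 and compare the densities band by band.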